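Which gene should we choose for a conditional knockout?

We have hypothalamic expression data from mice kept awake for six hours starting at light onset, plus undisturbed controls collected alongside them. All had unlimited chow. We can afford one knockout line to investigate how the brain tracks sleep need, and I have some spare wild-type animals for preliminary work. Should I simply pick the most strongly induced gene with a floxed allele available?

Best answer: Picking from that ranking could buy you a knockout of a feeding gene. Such mice may shed roughly 5% of their weight, and intake can stay flat or double. Findings vary between laboratories, so use your spares to measure intake and weight against same-hour baselines.

If they get lighter, equal rations won't remove the deficit. Add fasted mice allowed to sleep, or supplement during deprivation with diet-matched controls. If they overeat, equalize intake or withhold food from both groups, remembering that they could still be short of energy. Choose a gene whose response survives those comparisons.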